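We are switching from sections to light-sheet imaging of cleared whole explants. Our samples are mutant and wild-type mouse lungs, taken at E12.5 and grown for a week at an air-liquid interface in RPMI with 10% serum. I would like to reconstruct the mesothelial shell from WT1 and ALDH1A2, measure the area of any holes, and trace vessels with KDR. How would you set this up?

WT1, ALDH1A2 and KDR can lose their in vivo patterns even in wild-type lungs cultured this long, and imaging whole organs cannot restore them. Apparent holes therefore need not be defects.

The evidence is limited, so first stain independent day-seven wild-type explants beside uncultured E14.5 lungs. Keep only markers that consistently label the expected structures in the explants. Try EMCN for vessels, while ACTA2, TAGLN and POSTN should also hold up. Unless those controls validate the mesothelial markers, report that layer as not assessable on any surface and skip the hole measurements.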